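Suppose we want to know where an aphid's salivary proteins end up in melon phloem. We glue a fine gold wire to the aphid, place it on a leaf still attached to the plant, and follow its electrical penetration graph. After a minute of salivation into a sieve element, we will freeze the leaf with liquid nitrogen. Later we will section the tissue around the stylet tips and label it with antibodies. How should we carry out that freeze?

Pour straight onto the aphid, and you may get a well-frozen leaf with nothing to show which cell received the saliva. The stylets are your pointer, and with tethered aphids on melon they are reported to stay embedded more often when the nitrogen lands on the other face. So strap the leaf to a holder that also carries the wire. Even done this way, only a third to a half of freezes are said to keep their stylets. For eight sites, then, we will book at least 16 to 24 freezes, plus spares for dissection, turn each aphid underneath, and pour on top.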